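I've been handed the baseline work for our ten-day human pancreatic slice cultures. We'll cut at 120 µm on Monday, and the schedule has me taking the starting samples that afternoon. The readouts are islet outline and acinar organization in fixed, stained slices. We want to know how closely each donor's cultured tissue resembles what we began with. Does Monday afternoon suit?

Timing would worry me if I were measuring a glucose stimulation index. That is lower in newly cut human slices than in slices rested for 24 hours, so a cutting-day secretion baseline makes later cultures look too good. But my samples go into fixative, and no insulin ratio enters the comparison. I need the architecture as it stands at the outset, and waiting a day would let culture changes into my reference. I'll fix the starting slices on Monday afternoon and process the day-ten slices the same way.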